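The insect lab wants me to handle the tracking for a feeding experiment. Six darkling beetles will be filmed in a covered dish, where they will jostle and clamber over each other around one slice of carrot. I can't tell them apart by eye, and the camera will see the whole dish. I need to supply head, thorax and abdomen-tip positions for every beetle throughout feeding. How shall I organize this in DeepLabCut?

The scrum at the carrot matters most, because multi-animal DeepLabCut drops keypoints when similar animals crowd. Training a single-animal project on identity-marked video recovers more correct points in black mice and, on training videos, in fish and dancers. Beetles are outside that evidence, so I need my own test.

I'll hand-label feeding scenes and withhold them from training. The measure will be correct points over all true points, because using predicted points as the denominator would let gaps go unpunished.

If multi-animal mode does well enough, I'm finished. If it mostly fails by omission, I'll correct its swaps and render two tracked points per beetle in individual colors. I'll track more than two initially, to avoid risking failed stitching. The marked footage then goes into a single-animal EfficientNet_b0 project with eighteen parts, three per beetle. I'll label by color, estimate covered parts, and add frames until held-out accuracy settles.

After counting misplacements and identity mix-ups separately, I'll adopt the marked project only if it gets more withheld points right with errors the lab can tolerate.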